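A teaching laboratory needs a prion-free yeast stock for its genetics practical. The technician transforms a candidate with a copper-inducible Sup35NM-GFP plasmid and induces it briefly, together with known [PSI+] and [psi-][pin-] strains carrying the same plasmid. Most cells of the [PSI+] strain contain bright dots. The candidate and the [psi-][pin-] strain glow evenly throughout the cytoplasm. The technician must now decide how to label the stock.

Hastily labeling this stock "undetermined" would throw away a valid result. That label is needed when an even glow comes only from Sup35NM-mCherry, which usually looks diffuse even in [PSI+] cells, probably because cleavage releases fluorescent fragments that cannot join aggregates. This plasmid carries GFP, however, and it revealed existing aggregates in a known positive under the same induction. The ordinary reading therefore holds. Count the fraction of cells with foci in all three cultures, score the candidate [psi-] since it matches the negative control, and proceed to routine independent confirmation.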